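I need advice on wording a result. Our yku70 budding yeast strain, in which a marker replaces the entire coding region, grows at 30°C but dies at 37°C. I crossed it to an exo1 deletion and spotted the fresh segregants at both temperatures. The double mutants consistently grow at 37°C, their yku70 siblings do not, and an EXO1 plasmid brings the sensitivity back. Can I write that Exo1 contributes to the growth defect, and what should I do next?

Yes, you can. Rescue at high temperature needs a protein check when the strain makes an unstable mutant protein, since recovering that protein would remove the original defect. Your strain has no YKU70 coding region, so there is no Yku70 to recover and a blot for it would tell you nothing.

Read the genetics in the ordinary way. Growth follows the exo1 deletion, and complementation reverses it. Present the spots with both single mutants, the wild type and an empty-vector control, then measure single-stranded DNA at telomeres to test whether resection explains the effect.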